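Can a cell glow with the product of a gene it doesn't have? Apparently marmoset sperm can. Littermates swap blood stem cells in the womb, and the brother of a transgenic animal may have fluorescent sperm with no detectable transgene, possibly because borrowed immune cells leave protein on them. A fluorescent protein is a durable object, and seeing it doesn't guarantee that what once accompanied it is there too.

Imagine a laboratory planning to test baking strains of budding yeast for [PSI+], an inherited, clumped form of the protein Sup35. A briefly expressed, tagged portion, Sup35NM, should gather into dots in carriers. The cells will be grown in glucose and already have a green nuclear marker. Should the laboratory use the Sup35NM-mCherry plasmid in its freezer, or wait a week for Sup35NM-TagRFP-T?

The marmoset breeder takes a glow to mean a gene, and the yeast researcher takes it to mean a complete protein, capable of joining clumps. If cells chop that protein and its pieces keep shining, carriers will appear smooth and be declared prion-free.

No analogy can say which tag suffers, but it happens to be mCherry. Known carriers usually look diffuse with it, probably because of soluble fluorescent pieces, so a smooth image cannot clear a strain. The TagRFP-T fusion is broken down too, yet reveals dots, apparently because its fragments are dark. The laboratory should wait for TagRFP-T, induce known carriers and prion-free cells alongside its strains, and believe a negative only when that same construct shows dots in the carriers.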